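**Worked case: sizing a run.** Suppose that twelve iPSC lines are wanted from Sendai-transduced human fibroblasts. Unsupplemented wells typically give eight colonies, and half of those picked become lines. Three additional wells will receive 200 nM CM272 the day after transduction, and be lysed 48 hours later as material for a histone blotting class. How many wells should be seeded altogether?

**Solution.** Some wells combine a vector that lives by RNA replication with a compound that arouses antiviral genes. Such a compound may stop the supply of factors, and this is probably why CM272 added after Sendai can prevent all colony formation. To upset a production estimate, however, the loss must fall on wells expected to produce colonies. Here the treated cells are lysed on day 3. Their vector may well be suppressed, but they contribute no lines either way.

The ordinary calculation therefore stands. Each unsupplemented well should give four lines, so three wells meet the target on average. Add one as the customary margin for variation, and then the three for the class. Seed seven wells, and treat and harvest the class's three as planned.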